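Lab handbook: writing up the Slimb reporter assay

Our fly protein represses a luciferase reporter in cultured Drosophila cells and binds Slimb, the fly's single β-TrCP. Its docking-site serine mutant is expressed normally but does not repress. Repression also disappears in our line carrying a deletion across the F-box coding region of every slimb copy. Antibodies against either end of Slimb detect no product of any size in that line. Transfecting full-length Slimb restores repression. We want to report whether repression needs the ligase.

The usual reading takes agreement between a motif mutant and a disabled receptor as evidence of ligase dependence. That fails when an overexpressed receptor fragment occupies the motif, since covering and mutating a site can both exclude other partners. Our deletion line makes no detectable fragment, so the site stays available and the usual reading holds.

1. Divide the reporter signal with the protein by the signal without it in each background, because losing Slimb may shift the baseline.
2. Plot wild-type protein beside the serine mutant. Matching ratios in the deletion line show that the motif's contribution has gone.
3. Include the Slimb transfection, because recovery argues against an unrelated defect in the line.
4. Write that repression requires Slimb in these cells. No further experiment is needed to separate motif from receptor, since the endogenous receptor is already absent and has no paralog.
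5. Repeat the assay before extending the claim to another line, because findings on β-TrCP dependence have sometimes differed between labs.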